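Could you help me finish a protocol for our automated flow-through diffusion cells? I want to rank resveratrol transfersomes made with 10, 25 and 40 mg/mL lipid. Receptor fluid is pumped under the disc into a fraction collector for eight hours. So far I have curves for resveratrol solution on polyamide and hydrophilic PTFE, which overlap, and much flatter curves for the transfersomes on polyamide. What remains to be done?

Each curve arises from two steps: drug leaves the vesicles, then crosses the disc. Vesicles associating with the disc may slow the second step by an amount that depends on their composition. Your solution contains no vesicles, so neither its overlapping curves nor its lead over the transfersomes clears polyamide. Pumping fresh fluid underneath does not change that.

Put all three preparations, above all the 40 mg/mL one, on both materials with equal pore sizes. Presoak the discs, aim for six replicates and keep a solution control matched in solvent and strength.

Sum concentration times volume over the fractions and divide by area. Regress the linear region on √t, taking the slope as rate and the squared x-intercept as lag. Afterwards, assay each disc by snipping it into ethanol and sonicating for 15 minutes.

Now compare polyamide/PTFE rate ratios and their confidence intervals across lipid levels. A changing ratio or flipped order means a disc is influencing your answer. Discard a material that slows, delays and retains more. Evidence across drugs is thin, so let your own results choose, and test the fractions for lipid in case faster transfer reflects vesicle passage.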